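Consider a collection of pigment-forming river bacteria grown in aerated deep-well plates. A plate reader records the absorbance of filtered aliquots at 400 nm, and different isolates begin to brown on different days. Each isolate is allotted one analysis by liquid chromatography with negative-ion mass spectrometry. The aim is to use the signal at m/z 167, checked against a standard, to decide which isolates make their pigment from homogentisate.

The spectrometer sees only the homogentisate still free, whereas colour reflects accumulated products. In a simple model, free homogentisate H follows dH/dt = production − kH, where k describes oxidation. Once production slows, H falls, while oxidized intermediates keep polymerizing and absorbance keeps rising. Hence H can peak near the onset of colour, and a common final harvest can give false negatives. Collect, clear, acidify and freeze each well's sample at its own first absorbance rise. The model does not fix the peak's hour, so check representative isolates at intervals of 12 h or less around onset.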